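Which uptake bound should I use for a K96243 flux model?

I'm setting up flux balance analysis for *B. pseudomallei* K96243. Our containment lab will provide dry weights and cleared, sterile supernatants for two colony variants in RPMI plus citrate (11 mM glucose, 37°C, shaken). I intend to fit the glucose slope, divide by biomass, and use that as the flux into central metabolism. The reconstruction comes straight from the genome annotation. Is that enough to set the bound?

**Best answer**

In this medium, much of the glucose that K96243 removes reappears outside the cells as gluconate, reaching around 30–90% of the initial supply before it declines. Your slope would therefore feed the model carbon that is still in the flask, which it would have to turn into extra biomass, carbon dioxide or by-products.

The annotation won't warn you, because it lists no glucose dehydrogenase. An unidentified one is probably responsible, but you don't need the gene to get the constraint right.

1. Request a time series for each variant, including starting medium, with close spacing during growth and later samples out to 60 hours. Similar glucose slopes don't justify sharing one gluconate curve.
2. Quantify glucose and gluconate in every sample. A single proton NMR spectrum covers the pair.
3. Calculate P = [glucose] + [gluconate] in mmol/L. This is the change that matters most, because the fall in P is net consumption.
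4. For each short interval, calculate q = (P₁ − P₂) / (X × Δt), where X is the mean biomass in grams of dry weight per litre and Δt is in hours. This gives mmol per gram per hour. Multiply by six for carbon.
5. Constrain the combined net uptake of the two compounds to q. If you also want to fix the measured glucose slope, add a conversion reaction with no gene assigned and fix gluconate exchange to its measured rate. Mark the reaction's compartment as an assumption.
6. Fit the rising and falling gluconate phases separately. Both slopes are net rates, so don't infer that gluconate import is off before the peak.
7. Measure citrate and amino acid removal too, and check that total carbon intake can support your dry weights.

You don't need a 2-ketogluconate term, as it is undetectable under your conditions. Set the bound from q, separately for each variant and phase.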